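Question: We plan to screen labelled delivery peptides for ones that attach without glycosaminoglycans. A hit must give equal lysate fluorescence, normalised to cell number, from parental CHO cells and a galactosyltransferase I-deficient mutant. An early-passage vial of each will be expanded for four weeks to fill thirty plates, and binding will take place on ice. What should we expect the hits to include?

Model answer: Endocytosis is the obvious worry, but the cold suppresses it. More troubling is that a population will be multiplied and then assumed to have its intended character. Members lacking that character can come to dominate if they fare better. Thus yeast colonies selected after induced chromosome shuffling are often unshuffled, probably in part because shuffling kills or slows cells.

Here, glycosaminoglycan producers among the mutants would narrow the gap between the lines, so the hits may include peptides that depend strongly on these sugars.

Heparan sulfate-positive cells can take over even an early-passage mutant stock within weeks, though the evidence is thin and the cause unknown. Stain both lines for heparan sulfate at the screening passage and inspect flow cytometry histograms. If the mutant is mixed, treat the hits as inconclusive, subclone at 0.5–1 cell per well, and rescreen with a negative clone.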